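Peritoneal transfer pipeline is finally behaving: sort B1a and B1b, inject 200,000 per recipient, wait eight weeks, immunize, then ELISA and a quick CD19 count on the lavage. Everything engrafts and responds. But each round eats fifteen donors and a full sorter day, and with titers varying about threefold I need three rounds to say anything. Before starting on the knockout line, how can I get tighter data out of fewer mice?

I'd first add CD5, CD43, CD23, IgM, IgD and counting beads to the lavage stain. B1a recipients can accumulate CD5-negative cells, so a CD19 count can hide a subset difference. This varies between labs, so check yours: gate B1 cells, split by CD5, and plot log titers against each count and their sum, within groups.

Your existing CD19 counts will show how much spread is engraftment. Use whichever count tracks titers as a covariate, alongside pre-immunization total IgM. Report unadjusted results too, since the knockout may itself alter engraftment or composition. Rerunning stored sera together against one pooled standard will show how much is assay drift.

The biggest gain in precision is probably co-transferring knockout and wild-type cells 1:1, using an IgMa congenic wild type and allotype-specific ELISAs. Each mouse becomes its own control. Include a wild-type pair to correct for allotype bias, and keep separate recipients if you expect effects through secreted factors.

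To save donors, pilot 100,000 cells per recipient, but keep independent donor pools, because those are your genotype replicates.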